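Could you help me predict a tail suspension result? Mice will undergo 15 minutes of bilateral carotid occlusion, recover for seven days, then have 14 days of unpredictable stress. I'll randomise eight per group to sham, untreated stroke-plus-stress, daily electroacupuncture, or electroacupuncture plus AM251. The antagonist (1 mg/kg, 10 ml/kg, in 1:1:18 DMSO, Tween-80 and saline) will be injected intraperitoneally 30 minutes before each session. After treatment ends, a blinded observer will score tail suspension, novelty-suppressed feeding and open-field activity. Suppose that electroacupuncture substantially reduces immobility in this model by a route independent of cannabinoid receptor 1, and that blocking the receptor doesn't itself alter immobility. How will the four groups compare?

If electroacupuncture works independently of cannabinoid receptor 1, AM251 has nothing to block in that pathway, and you have stipulated that blockade does not itself change immobility. What remains is whether something else about that group could imitate a reversal.

As described, only the antagonist group receives daily injections, so it also gets extra handling and a vehicle containing 5% DMSO and 5% Tween-80. To mislead you, these would have to add enough immobility to cancel much of a substantial treatment effect. That is unlikely with a conventional vehicle and volume, in mice already undergoing daily treatment and unpredictable stress. Giving the other groups vehicle would tidy the comparison, but I would not expect it to change the ranking.

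Ischaemia could also alter movement, making immobility a partly motor measure. Three weeks after a brief occlusion, weakness severe enough to dominate the test is unlikely, and your open-field data will help reveal either reduced activity or hyperactivity. The three occluded groups also share the same insult, so it should not selectively separate the two electroacupuncture groups.

I would expect the untreated stroke-plus-stress mice to be the most immobile and the sham mice to have low immobility. Both electroacupuncture groups should be substantially less immobile than the untreated group and similar to each other, approaching sham values without necessarily reaching them. AM251 will not reverse the benefit.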